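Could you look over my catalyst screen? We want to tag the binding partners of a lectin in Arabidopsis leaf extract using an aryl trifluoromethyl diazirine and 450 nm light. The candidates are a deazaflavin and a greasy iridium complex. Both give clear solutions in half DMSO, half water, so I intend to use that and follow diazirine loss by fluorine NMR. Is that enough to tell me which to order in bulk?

Move the deazaflavin into buffer. Under light it oxidises DMSO to dimethyl sulfone and breaks down faster as a result, so your screen would undersell it.

Combine 980 µL of PBS at pH 7.4 with 10 µL each of 10 mM diazirine and 1 mM deazaflavin in DMSO. The resulting 2% DMSO is tolerated, although no upper limit is established. Keep the iridium in your mixture at the same concentrations, and try each catalyst in the other medium if material allows.

Seal the vials, bubble argon through for 10 minutes, and illuminate for 1, 2, 5 and 15 minutes. Add 100 µM 4-(trifluoromethyl)benzoic acid before taking spectra. Percentage conversion is 100 × (1 − R/R₀), with R the diazirine integral divided by the standard's and R₀ that ratio in an unlit vial.

Your extract is aqueous, so trust the buffer results most. A water-soluble iridium analogue would give you a fair contest there. Before ordering, label some extract in aerated buffer, since equal conversion need not mean equal tagging.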